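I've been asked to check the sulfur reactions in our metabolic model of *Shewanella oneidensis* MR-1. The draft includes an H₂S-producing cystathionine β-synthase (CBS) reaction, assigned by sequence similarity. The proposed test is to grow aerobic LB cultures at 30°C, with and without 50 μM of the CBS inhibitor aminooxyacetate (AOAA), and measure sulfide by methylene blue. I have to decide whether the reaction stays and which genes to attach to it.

Each reading will be a net flux: sulfide made, less sulfide consumed or lost. These homologs are annotated as cysteine synthases, normally consumers, and homology alone leaves AOAA's direction open. In MR-1 grown this way, it raises H₂S, probably by blocking CysK. Deleting *cysK* also raises H₂S.

I'll keep the assay unsaturated and normalize to cell density. If the increase repeats, I'll compare wild type, Δ*cysK* and its complement to see whether that gene limits release. No CBS reaction goes into the model on inhibitor evidence alone.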